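It seems reasonable, when testing gene silencing in yeast, to suppose that longer exposure to a probe polymerase gives a clearer answer. In fact, silenced DNA blocks transcription strongly for the first hours and then increasingly lets it through, possibly during transient openings. Continuous induction conceals most of the protection.

A formulation scientist may similarly trust the end of a simulated digestion to show the worst loss of drug from the watery phase. The low point can actually come within minutes, perhaps from a passing excess of digestion products, and be followed by partial recovery. Though their mechanisms differ, both systems go on changing so that a late reading understates the early effect.

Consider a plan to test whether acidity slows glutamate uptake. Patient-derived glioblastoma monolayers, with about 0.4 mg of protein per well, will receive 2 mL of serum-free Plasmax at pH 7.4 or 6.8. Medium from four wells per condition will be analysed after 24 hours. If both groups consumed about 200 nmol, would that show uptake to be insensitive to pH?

Feeding, like induction or enzyme addition, launches a process that is inspected only much later. Acidified cells might lag at first and then draw level, much as silenced yeast narrows the gap. Since 2 mL at about 100 µM contains just 200 nmol, both groups would have taken everything, and even substantial inhibition could go unnoticed.

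Such cultures can exhaust their glutamate within about three hours and remain near zero for the next 21. The daily figure, about 21 nmol per hour per mg, is therefore a lower bound set by supply. An initial fall of 33 µM per hour, multiplied by 2 mL and divided by 0.4 mg, would give 165.

Rapid depletion is not reported everywhere and should be confirmed locally. Sample both groups at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells at each pH. Compare the corrected early slopes, each fitted to several points comfortably above the detection limit.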